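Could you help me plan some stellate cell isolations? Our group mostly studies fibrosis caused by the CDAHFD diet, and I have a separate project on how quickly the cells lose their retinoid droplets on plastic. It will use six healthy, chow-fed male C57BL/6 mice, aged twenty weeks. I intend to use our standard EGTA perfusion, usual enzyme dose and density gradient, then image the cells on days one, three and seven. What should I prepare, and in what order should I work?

Your standard buffers and ordinary sterile technique suit this project. Extra measures are needed when stellate cells come from CDAHFD-fed mice, whose preparations, in the facility where the problem is known, are consistently contaminated with bacteria unless antibiotics are added. Chow controls for such experiments receive the same drugs to keep the comparison fair. Your mice are healthy and eat chow, your enzyme dose is the usual one, and there is no diet group to match. Such isolations stay clean without antibiotics in the buffers.

1. Prepare the EGTA, digestion, wash and gradient solutions from your existing recipes. Make the enzyme solution fresh and filter-sterilize it.
2. Sterilize the instruments and perfusion line. Warm the perfusion solutions to 37 °C and prime the tubing to remove bubbles.
3. Anesthetize the mouse under your approved protocol, disinfect the abdomen and cannulate as you normally do. Perfuse with EGTA until the liver blanches.
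4. Switch to the enzyme solution and continue until the tissue softens.
5. Transfer the liver to a sterile dish in the hood, disperse it gently and pass the suspension through a cell strainer.
6. Wash the cells, run the gradient with the centrifuge brake off, and collect and wash the stellate cell layer.
7. Count viable cells and assess purity by retinoid autofluorescence. Plate every preparation at the same density in your normal medium, with separate wells for each imaging day, since the signal bleaches quickly under ultraviolet light.
8. Look over the cultures as part of routine care, and image on days one, three and seven with fixed exposure settings.
9. Average the droplet area per cell within each mouse, and use the mouse as the replicate when estimating the rate of loss.

Go ahead with all six isolations using your usual antibiotic-free buffers.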